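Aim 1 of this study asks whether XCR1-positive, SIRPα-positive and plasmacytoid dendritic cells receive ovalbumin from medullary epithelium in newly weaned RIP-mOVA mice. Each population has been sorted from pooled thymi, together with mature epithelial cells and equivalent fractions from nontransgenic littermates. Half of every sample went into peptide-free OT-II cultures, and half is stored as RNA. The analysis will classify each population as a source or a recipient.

Classification will rest on sense Ova RNA. Unlike RIP-OVAhi, where only mature medullary epithelium is positive, this line gives widespread signal by conventional qPCR, possibly through antisense transcripts.

Each RNA will therefore undergo reverse-primer (sense, S), forward-primer (antisense, A) and unprimed reverse transcription. Using standard curves and subtracting unprimed background, we will report S and S/(S+A), validating the calls by in situ hybridization. Recipients must stimulate OT-II cells while lacking detectable S. Dendritic populations with sense RNA or an unresolved strand will remain possible sources.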